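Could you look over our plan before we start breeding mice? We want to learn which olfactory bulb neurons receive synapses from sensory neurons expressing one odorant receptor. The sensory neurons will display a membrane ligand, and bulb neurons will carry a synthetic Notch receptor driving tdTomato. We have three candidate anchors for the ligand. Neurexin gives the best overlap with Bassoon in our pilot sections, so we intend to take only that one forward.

Test every anchor against known non-partners before choosing. Count labeled mitral cells whose apical tufts enter other glomeruli, and reject anchors that exceed the background in mice without the donor driver. Bassoon overlap cannot replace this count. In flies, neurexin-anchored ligand concentrates at active zones yet labels projection neurons of the wrong glomeruli, probably through residual ligand on axon shafts. Include synaptobrevin and syndecan among your candidates, since both give glomerulus-specific labeling in flies. Findings differ among laboratories and may not transfer to mice, so verify those two just as strictly.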